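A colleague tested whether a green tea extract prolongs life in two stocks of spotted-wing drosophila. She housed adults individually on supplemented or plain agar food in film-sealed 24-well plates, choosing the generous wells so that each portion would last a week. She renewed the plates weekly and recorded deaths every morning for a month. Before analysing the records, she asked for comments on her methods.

My main request is a repeat with fresh plates every 2–3 days in all groups. The design guards against drying, yet the greater danger over sealed, moist food appears to be condensed water. Stocks can differ in their susceptibility, so accidental deaths could hide a benefit in one and suggest a stock-specific response. Large wells offer no protection and may disadvantage ageing flies.

For the repeat, she should start from 96-well plates with roughly 170 µL of food, sealed once cool and surface-dry. Crossed slits allow transfer by aspirator, and plates should be kept evenly warm. She should note droplets and wet carcasses at every change.

Meanwhile, her existing records can give a warning. She should divide each day's deaths by the number alive when that day began and mark the renewal dates. A sawtooth that drops at renewal points to the housing.

The advice comes from limited evidence in another species. A month-long pilot of both intervals beside vials, covering each stock and sex, would show how well it carries over.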